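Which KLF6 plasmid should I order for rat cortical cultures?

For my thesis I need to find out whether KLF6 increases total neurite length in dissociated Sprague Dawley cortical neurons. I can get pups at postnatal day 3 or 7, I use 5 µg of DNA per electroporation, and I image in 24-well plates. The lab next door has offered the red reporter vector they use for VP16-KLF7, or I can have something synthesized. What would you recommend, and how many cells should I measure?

Order wildtype KLF6 in a CMV vector, with its stop codon and nothing attached, and supply the fluorescent marker separately. It does not need VP16.

Look at your neighbors' map before borrowing anything. If it would give you KLF6-2A-mCherry, you risk losing roughly two thirds of the growth response, enough to make a real effect look like noise. VP16-KLF7 does work that way, but the tolerance does not carry over to KLF6. The reason is unsettled, and bright cells or a correctly sized band won't exclude the problem.

Here is how I would run it.

1. Get EBFP in the same CMV backbone as your inert comparison.
2. Split your 5 µg into 1 µg of EGFP plasmid and 4 µg of either KLF6 or EBFP plasmid. With this ratio you can expect upwards of nine in ten green neurons to express both, so the stragglers barely shift the mean.
3. Choose the day 7 pups. Their neurons grow less on their own, and an increase of a third or so is a reasonable expectation. At day 3 it may be too small to detect.
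4. Reserve wells for KLF6 immunostaining. If many green neurons lack elevated KLF6, revise the ratio before continuing.
5. Culture for two to three days, stain βIII-tubulin, and trace at least 200 EGFP-positive neurons for each condition.
6. Repeat until you have at least three litters, and compare the culture means.

The caution about 2A has a small evidence base, covering just that one arrangement. Many proteins are fine with it, and your neighbors have no reason to change. Whether an IRES or putting the reporter first would help is an open question. You can assess any such design by transfecting it in parallel with untagged KLF6 and working out (linked − control)/(untagged − control) from the average lengths. Use it only if the value is close to one, and don't put a negative from a tagged construct in your thesis until you have tried the untagged gene.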